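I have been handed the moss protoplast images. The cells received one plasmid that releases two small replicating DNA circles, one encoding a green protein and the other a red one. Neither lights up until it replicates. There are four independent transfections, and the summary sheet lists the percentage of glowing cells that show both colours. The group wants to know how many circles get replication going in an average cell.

Can I work from the summary sheet? Only by assuming that each colour supplies half the founders. Sharing a plasmid means the circles arrive together, but one may still start replicating several times as often. Many cells with multiple founders would then show one colour, and my answer could be about half the truth. The percentage gives me only a lower bound.

So I need to rescore each transfection as green-only (G), red-only (R) and both (B). If founders are independent and Poisson, the fraction of red cells lacking green is exp(−λg). That gives me λg = ln(1 + B/R), and likewise λr = ln(1 + B/G). Their sum is the mean founder number λ, and green's share is p = λg/λ.

I'll keep p separate for each transfection, since it can vary, and bootstrap whole transfections for rough intervals. An empty single-colour class would leave me without an upper bound. My report will give p, λ and the mean per glowing cell, λ/(1 − exp(−λ)). I should also request a non-replicating control to confirm co-delivery.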